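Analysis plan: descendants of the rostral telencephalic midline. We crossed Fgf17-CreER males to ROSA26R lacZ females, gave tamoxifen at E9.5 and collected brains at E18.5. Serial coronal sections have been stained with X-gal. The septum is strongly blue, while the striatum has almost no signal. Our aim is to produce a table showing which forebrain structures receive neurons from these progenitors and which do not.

The negative entries would rest on one pulse and one reporter. Staining requires both recombination in the progenitor and continued expression in its descendants, so a blank striatum cannot establish absence.

We will examine recombination first, since ROSA26R labels most adult forebrain neurons with suitable drivers. We will confirm that Cre is active before the relevant neurons are born, check that the driver's neomycin cassette has been removed, and compare pulses at E8.5, E9.5 and E10.5.

ROSA26R also appears to miss some neurons in Fgf17-CreER and Fgf8-CreER lineages, even at E18.5. The evidence is qualitative, the cause is unknown and labs' results differ, so we will test this in our own animals. We will cross the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, matching tamoxifen treatment, age and section levels. This neuronal reporter misses progenitors, which we will still locate with ROSA26R.

Label seen only with Tau will be scored as a probable ROSA26R false negative, subject to no-tamoxifen controls and Cre in situ hybridization. Remaining blanks will be entered as "no contribution detected with this driver, timing and reporter."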